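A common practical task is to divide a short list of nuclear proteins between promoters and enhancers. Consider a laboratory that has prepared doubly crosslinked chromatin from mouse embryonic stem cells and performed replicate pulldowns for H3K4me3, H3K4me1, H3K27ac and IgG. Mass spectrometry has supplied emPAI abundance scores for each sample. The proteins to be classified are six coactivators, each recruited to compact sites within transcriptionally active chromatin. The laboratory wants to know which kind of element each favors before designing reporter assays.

Begin by considering what chromatin the proteins cover, because a histone pulldown reflects marks across all of it. Difficulty arises with Polycomb proteins, which extend widely around weak or repressed promoters. Both H3K4 marks can be low there, leaving the scores nearly level and nudging PRC2 into the enhancer class. In a list containing PRC1 or PRC2 subunits, those entries would be flagged by name.

The six coactivators occupy compact sites in active chromatin, so that source of error is absent. Their fragments come from the active elements themselves, where promoters are rich in H3K4me3 and enhancers favor H3K4me1. The standard comparison can be used as it stands.

1. Calculate each protein's mean emPAI in each pulldown. Keep the protein if it reaches at least five times its IgG score.
2. Call it promoter-preferring if H3K4me3 recovers more, and enhancer-preferring if H3K4me1 recovers more. Enter the H3K4me3/H3K4me1 ratio next to the call.
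3. Leave any nearly equal pair of scores as ambiguous. Equality alone does not demonstrate binding at both kinds of element.
4. To rank the activity of the bound regions roughly, divide the H3K27ac score by the larger of the two methylation scores. Do this only for proteins with emPAI of about 0.1 or higher.
5. As routine validation, correlate any available binned ChIP-seq signal for these proteins with each mark, and view the bound sites with several kilobases on either side. Report agreement separately for promoter and enhancer calls. No general near-tie cutoff has been established, so let the margins of any wrong calls guide yours.

A clear excess in the H3K4me1 pulldown can here be read as an enhancer preference, bearing in mind that enhancer proteins often visit promoters too. The laboratory can choose its reporter constructs from these calls without any special correction.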